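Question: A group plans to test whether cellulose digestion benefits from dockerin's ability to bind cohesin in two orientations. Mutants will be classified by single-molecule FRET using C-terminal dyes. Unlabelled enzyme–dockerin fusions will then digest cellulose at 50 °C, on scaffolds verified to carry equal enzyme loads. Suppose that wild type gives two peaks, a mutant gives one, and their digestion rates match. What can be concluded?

Model answer: The obvious worry, that the mutation changes how much enzyme is recruited, is answered by the equal loads.

Less obviously, the manipulation is verified in one version of the molecule and its consequences are tested in another. An added group can obstruct particular contacts while leaving a protein outwardly sound. The human channel TRPM2, for instance, travels normally to the cell surface with a triple tag on its tail but carries much less current, probably because an adjacent gating domain is disturbed.

Here, continued binding provides the outward soundness, while the dye may be obstructing one orientation. The mutant in the digestion mixture has no such handicap and may bind both ways. Matching rates would then be unsurprising, and the group would dismiss dual binding without ever having removed it.

Its importance therefore remains unresolved. A dye, even on a terminus, can turn a slight mutational shift into an apparent knockout without erasing either wild-type peak. The targeted orientation may still account for most unlabelled complexes.

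The group should use single-molecule pulling on mutant and wild type, each with and without dye, and convert each targeted fraction f to odds, f/(1−f). The labelled-to-unlabelled odds ratio measures dye bias, and the unlabelled mutant-to-wild-type ratio measures the mutation. Digestion tests the hypothesis only if unlabelled mutant has largely lost that orientation.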